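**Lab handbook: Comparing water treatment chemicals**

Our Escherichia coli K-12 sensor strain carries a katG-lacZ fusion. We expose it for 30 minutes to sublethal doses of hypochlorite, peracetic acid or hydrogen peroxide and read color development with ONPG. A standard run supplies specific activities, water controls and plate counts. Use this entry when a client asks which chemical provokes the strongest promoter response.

A report based on color alone could call the harshest chemical the weakest inducer, because oxidants can disable β-galactosidase even when plate counts and water controls look normal.

1. Mix untreated sensor extract with each dose or water for 30 minutes, alongside chemical-only blanks. Treated activity divided by water activity shows how much enzyme survives. Save reducing agents for the assay, because they quench oxidants.
2. Expose a constitutive lacZ strain identically and measure activity and transcript. Falling activity per transcript reveals interference inside cells.
3. Approve a dose for color readings only if neither check shows loss beyond replicate scatter. Safe doses are poorly documented, so retest any lowered dose.
4. Collect RNA and extract from the same flasks, in biological triplicate, so that the readouts are comparable. Quantify lacZ, katG and a verified stable reference by RT-qPCR. Omit reverse transcriptase from control wells to expose DNA carryover.
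5. Subtract reference Ct from target Ct to obtain ΔCt. With near-perfect efficiency, induction is 2^(ΔCt water − ΔCt treated). Rank by this value, since it does not require working enzyme.
6. Report activities uncorrected, because extracts and cells experience different exposures.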